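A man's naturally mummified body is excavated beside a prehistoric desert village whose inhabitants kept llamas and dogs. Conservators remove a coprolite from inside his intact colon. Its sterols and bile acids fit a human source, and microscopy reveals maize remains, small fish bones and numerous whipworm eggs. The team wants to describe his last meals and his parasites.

**1. When would a human lipid profile be insufficient to identify the producer?**
It falls short when a coprolite is found loose at a site where dogs lived. Such specimens can look chemically human yet contain mostly dog DNA, so host sequencing is needed before their contents are credited to people.

**2. Does that concern apply to this specimen?**
No, because it came from inside the man's intact colon. Its position establishes who produced it, and the lipids agree. Neither the village dogs nor the fish bones give any reason to doubt this, so there is no need to spend material on comparing dog and human reads.

**3. How should the team proceed?**
They should carry out the usual dietary and microscopic analysis. They can rehydrate a weighed portion, sieve it, identify the plant and bone fragments, and measure and count the eggs, dividing the count by the mass examined to obtain eggs per gram. The maize and fish can be reported as food he ate shortly before death, and the numerous whipworm eggs as evidence that he was infected.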